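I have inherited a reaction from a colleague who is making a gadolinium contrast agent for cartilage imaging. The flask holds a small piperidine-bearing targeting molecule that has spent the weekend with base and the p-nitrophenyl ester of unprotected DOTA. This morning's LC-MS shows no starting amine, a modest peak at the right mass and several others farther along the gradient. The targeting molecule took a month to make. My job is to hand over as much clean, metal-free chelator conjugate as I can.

Normally I would strip the solvent and cut out the correct peak by HPLC, but that could throw away much of the conjugate. With this reagent, coupled material can carry up to three additional p-nitrophenyl groups, presumably as esters of the chelator's spare acids. They come off on warming. Whatever share of my conjugate is in those forms is the share I would lose by purifying now.

First I need to identify the late peaks. I will calculate M = amine + 386.18 + 121.02n for n = 0, 1, 2 and 3, and search the existing run for each. Doubly charged ions should sit 60.5 apart, and the adducts should follow the product off C18. If none is there, I can purify without heating.

If they are there, I must leave the mixture as it is, because concentrating or acidifying removes the base that should help cleavage. I don't know how robust this ligand is, so I will warm an aliquot first. Provided it survives, the whole flask gets stirred at 70 °C for 3 hours. That is a working condition, and I shouldn't assume it is optimal.

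Next I will rerun a cooled sample, looking for the late peaks to vanish as the product rises. Free p-nitrophenol won't tell me much, since leftover reagent releases it too. If adducts linger, I will keep heating and sample hourly, stopping at any sign of decomposition. A little water might help a very dry mixture, but that is untested and belongs in an aliquot.

Only then will I cool the flask, evaporate and run the C18 column in water/acetonitrile with 0.1% TFA, following p-nitrophenol at 317 nm. I will pool fractions of at least 95% purity that contain neither adducts nor metal complexes, and freeze-dry them. I won't promise a particular gain from UV areas, because the nitrophenyl groups inflate the adduct signals.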